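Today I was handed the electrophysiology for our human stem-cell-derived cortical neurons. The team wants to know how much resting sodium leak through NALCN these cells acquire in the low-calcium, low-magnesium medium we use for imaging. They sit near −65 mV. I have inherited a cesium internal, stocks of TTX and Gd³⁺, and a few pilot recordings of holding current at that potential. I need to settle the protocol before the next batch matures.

I should record the difference current over a range of voltages and, if it is contaminated near rest, scale the −100 mV value to −65 mV. In neocortical neurons, removing divalents can bring in a voltage-dependent outward current that shares NALCN's sensitivity to Gd³⁺. The pilot recordings may therefore show only what is left after the two cancel. That current is unidentified, so I cannot assume that human cells have it or that cesium eliminates it.

I will keep 1 µM TTX in every bath to exclude sodium window current. Holding at −70 mV, with no leak subtraction, I will deliver 50 ms steps from −100 to −50 mV, 10 mV apart, and average the final 5 ms. Each cell gets normal medium, low-divalent medium, and then both with 10 µM Gd³⁺. At each voltage, D(V) is the low-minus-normal current without blocker, less that with blocker.

Next I will inspect the curves and traces. A line aiming at 0 mV means that the direct measurement will do. A much more negative reversal, or outward current that rises and fades at −60 to −50 mV, means that I must avoid fitting those points.

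In that case I will use −100 mV, where the outward current should be smallest. With NALCN reversing at 0 mV, the gain is D(−100) × (−65)/(−100), or 0.65 × D(−100). This requires D(V)/V to plateau at my lowest steps. If it does not, I will go more negative and mark the answer unresolved.

The team will get both the scaled and the measured resting values, with a warning that the estimate could miss either way. I am assuming ohmic behavior, but NALCN in cell lines can lose conductance when hyperpolarized, so the real gain might be two or three times larger, and a lower anchor could widen the gap. I will watch for decaying inward current, although its absence proves little. Gd³⁺ is also nonselective, so excluding an overestimate would take a knockdown or knockout.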